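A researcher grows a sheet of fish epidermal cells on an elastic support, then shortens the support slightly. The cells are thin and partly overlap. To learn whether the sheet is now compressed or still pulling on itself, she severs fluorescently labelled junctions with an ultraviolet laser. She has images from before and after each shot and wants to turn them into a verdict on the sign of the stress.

A laser damages a volume, whereas a junction image shows only an outline. When cells are flat and overlapping, that volume can include a nucleus lying under the junction.

The recordings are therefore a mixture. If a fraction h of shots hit nuclei, then

P(outward) = h × P(outward | hit) + (1 − h) × P(outward | spared).

Only the spared cuts offer usable evidence of tension, and the total cannot reveal their contribution. Hits correlate with outward movement in fly amnioserosa, although this is untested for her cells.

It follows that she must observe hits directly. She labels nuclei in a second colour, takes a stack before firing, and minimises h by avoiding all nuclei by the damage radius found in pilot shots. A second stack, scored blind to motion, classifies each shot. Deliberate hits test the other term.

For direction, a displacement v at position p, with the cut at c, gives cos θ = v·(c−p)/(|v||c−p|). Positive values point inward. Outward motion with intact nuclei supports tension. Inward motion is consistent with compression, though leakage and wound contraction remain possible.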